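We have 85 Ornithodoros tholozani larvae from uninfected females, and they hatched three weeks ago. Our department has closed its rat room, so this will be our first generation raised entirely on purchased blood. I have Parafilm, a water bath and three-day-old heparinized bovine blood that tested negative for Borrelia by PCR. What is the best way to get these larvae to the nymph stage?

Put the larvae directly into the blood and leave them there overnight. Use five per 100 µL in a 1.5 mL conical microcentrifuge tube, with your bath at 35°C. They can survive and engorge while immersed, whereas on Parafilm they will probably stay empty, apparently being too small to attach. Yours are within the 14–32 day age range, and your blood is usable until it is a week old.

The following day, pipette away the blood, give three phosphate-buffered saline washes, and dry them on tissue. Give every engorged larva its own tube, with two lid holes covered on the inside with breathable tape. Keep these dark at 25°C and 80% relative humidity. Unfed larvae get another chance after a week.

I would start with three tubes and note the hours, because the optimum is not known. Count deaths and engorgement out of all larvae immersed, and moults out of those engorged. Avoid crowding the tubes or shortening the night, since neither is validated. Save your Parafilm for the nymphs.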